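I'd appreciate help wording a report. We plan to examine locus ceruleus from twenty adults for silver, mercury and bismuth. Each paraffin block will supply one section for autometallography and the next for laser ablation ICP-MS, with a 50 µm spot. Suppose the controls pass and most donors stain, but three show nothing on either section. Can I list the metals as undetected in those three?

With any negative, I ask whether the test could recognise every form of the target. Antithrombin, for instance, binds only some 3-O-sulfated motifs in heparan sulfate, so cells can lose binding while keeping most of that modification. Autometallography has a comparable gap: it needs reactive inorganic deposits, and unstained cases often contain metal, probably in other compounds.

For that to mislead you, the negative would have to rest on the stain alone. Your three will also have been ablated, and the plasma breaks compounds down to their elements, whatever their original chemistry. Unstainable metal above the detection limit would therefore appear on the maps. So yes, list silver, mercury and bismuth as undetected in those sections, just as you propose.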